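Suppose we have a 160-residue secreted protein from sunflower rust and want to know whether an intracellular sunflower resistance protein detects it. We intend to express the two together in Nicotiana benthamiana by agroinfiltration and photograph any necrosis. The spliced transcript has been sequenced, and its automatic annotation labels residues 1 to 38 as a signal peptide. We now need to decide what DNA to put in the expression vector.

A necrotic patch is the end of a chain of events. The plant makes the candidate, enough of it persists in the receptor's compartment, and the receptor detects it. A green patch can mean that any link failed.

A signal peptide directs protein into the secretory pathway, away from an intracellular receptor. Some effectors are recognised despite this, but others are not, so full length alone is an insufficient test.

Trimming has its own limit. Let m be the first residue needed for stability or recognition. Deleting k residues preserves it only if k is less than m. Software estimates cleavage and knows nothing about m. If m were 36, deleting 38 would fail while deleting 34 could work well. We must therefore remove enough without removing too much, and since neither limit is known, we should sample several lengths.

That requires the complete coding sequence, from native start to stop, as our PCR template. We next compare at least two predictors, doubting the boundary if they disagree or it lies beyond roughly residue 30. Ours is already doubtful.

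We take k = 0 and k = 38, fill the gap with 20, 26 and 32, and add any alternative prediction. Each residue occupies three nucleotides, so each truncation needs a start codon followed by nucleotide 3k + 1 through the native stop. Our four truncations begin at nucleotides 61, 79, 97 and 115. If we could afford only two constructs, we would choose full length and a deletion of 20 to 26.

To isolate the effect of length, we hold the vector constant, test each with and without the resistance gene, and include an established recognised pair. Since a true match can fail in some forms, reproducible resistance-dependent necrosis from any form supports recognition, and one negative cannot exclude it. A better response at k = 0 than at k = 38 suggests overcutting. Negatives deserve retesting in resistant and susceptible sunflower where feasible.

This reasoning does not locate natural cleavage or say how often each failure occurs, and the spacing rests on limited experience. A surface receptor would instead require us to preserve secretion.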